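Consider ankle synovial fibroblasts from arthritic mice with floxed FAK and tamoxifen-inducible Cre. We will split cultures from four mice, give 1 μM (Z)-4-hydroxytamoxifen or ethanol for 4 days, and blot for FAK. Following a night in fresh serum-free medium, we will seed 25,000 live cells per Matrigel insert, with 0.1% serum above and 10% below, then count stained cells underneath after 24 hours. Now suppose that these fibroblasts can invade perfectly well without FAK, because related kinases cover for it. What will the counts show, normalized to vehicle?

Let's start with what separates our two arms. One has lost FAK, which we are supposing costs it nothing, but it has also seen hydroxytamoxifen and active Cre. Could either lower the count?

Take the drug first. Tamoxifen compounds can disturb membranes, inhibit protein kinase C and impair viability, but those effects generally need several micromolar or more. We are using 1 μM, a routine induction dose, then giving a night in fresh medium, harvesting the cells and assaying without drug. Some of this lipophilic compound will linger, and estrogen receptor effects could outlast it. To mimic a FAK requirement, though, that residue would have to cut invasion by roughly a third or more against a strong serum gradient, and a small shift is much likelier.

Then we have Cre, which can damage DNA and slow division. That might leave fewer cells in the flask, but we reset the numbers by seeding 25,000 live cells. These slowly dividing primary cells have just been starved and get only 24 hours, so differences in proliferation should add little to the count underneath. Splitting each mouse's culture also cancels differences in baseline invasiveness.

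So we expect counts near 1.0 relative to vehicle, or about 100%, with ordinary insert scatter, even though the blot shows FAK strongly depleted. If we did see a substantial drop, treating Cre-positive cells without floxed FAK would check both side effects, but under our supposition the two arms should look alike.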